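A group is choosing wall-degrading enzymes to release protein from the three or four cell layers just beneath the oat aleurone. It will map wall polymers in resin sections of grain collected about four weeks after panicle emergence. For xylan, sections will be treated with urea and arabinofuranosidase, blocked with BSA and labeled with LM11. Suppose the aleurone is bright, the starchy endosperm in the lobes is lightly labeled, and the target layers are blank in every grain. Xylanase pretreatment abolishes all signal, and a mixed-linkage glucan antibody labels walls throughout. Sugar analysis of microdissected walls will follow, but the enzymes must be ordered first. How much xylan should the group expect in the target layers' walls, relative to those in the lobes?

The bright aleurone shows that LM11 works on these sections, and the loss of signal after xylanase shows that it is binding xylan. Both observations validate the places that light up. Neither explains a blank, because labeling requires a short stretch of xylan backbone that a bulky antibody can actually reach.

What could prevent that in the target layers? Arabinose side chains can interfere, but LM11 tolerates some substitution, and arabinofuranosidase should reduce the obstacle wherever it has access. Lost or badly embedded walls are unlikely, since the glucan antibody labels them. Immaturity is also a weak explanation, because endosperm in the lobes already has xylan. A random staining failure would hardly select the same layers in every grain.

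That leaves either a real shortage of xylan or something covering it. In oats, the walls just beneath the aleurone are typically thick and very rich in mixed-linkage glucan. Xylan embedded in that material could be hidden from both the antibody and the debranching enzyme. Urea may loosen the wall, but nothing in this pretreatment digests glucan, and the glucan labeling shows that the potential covering is in the right place. The thinner walls in the lobes could therefore label better without containing any more xylan.

A true absence is possible, but it would require these cells to omit a polymer made by their neighbors on both sides. Concealment requires only an abundance of something we know is there.

I would expect the target walls to contain roughly as much xylan as those in the lobes, as a minor component beside the glucan, and I would order xylanase along with the glucanase. One worthwhile check is to treat adjacent sections with lichenase before LM11, which should make the blank layers label if this reading is right. I am fairly confident that xylan is present, but less sure of the ratio, which the sugar analysis will have to supply.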